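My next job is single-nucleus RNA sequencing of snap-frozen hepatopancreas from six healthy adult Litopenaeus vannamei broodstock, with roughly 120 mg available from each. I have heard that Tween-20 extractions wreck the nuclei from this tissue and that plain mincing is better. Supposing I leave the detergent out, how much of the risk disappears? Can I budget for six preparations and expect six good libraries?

I cannot put a fraction on it. Mincing without detergent does give smooth, round nuclei, enough to load several thousand. But the unusable Tween-20 preparations were made separately and may have differed in other ways. Perhaps thawing already frees the nuclei and exposes them to detergent. If digestive enzymes, rough handling or poor samples are responsible, omission alone will not remove that cause.

Nor does good morphology guarantee a library. Some fail anyway, and a usable one may show only a few hundred genes per nucleus.

Omission is still my best bet. I will thaw 30 mg directly in cold detergent-free buffer, mince for a minute, pipette for a minute, and strain at 40 then 20 µm before washing. Since these broodstock cannot be replaced, I will first process matched spare pieces from three of them with and without 0.03% Tween-20, using detergent only if it at least matches the intact nuclei per milligram. I will budget for RNA checks, a small sequencing pilot and repeat libraries, and leave the remaining tissue frozen.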